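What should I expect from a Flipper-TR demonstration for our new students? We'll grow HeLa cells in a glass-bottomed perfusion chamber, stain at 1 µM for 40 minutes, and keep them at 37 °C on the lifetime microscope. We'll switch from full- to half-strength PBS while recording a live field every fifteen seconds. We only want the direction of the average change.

With a short-lived response, I first ask whether insisting on untouched material will make you miss it. Readouts often tolerate more processing than people allow. Biotin-tagged tissue, for example, remains usable for protein capture after an avidin colour stain, probably because hot detergent uncovers the biotin. Similarly, Flipper-TR differences can survive prompt paraformaldehyde fixation of prestained cells, which rescues responses that would fade on the way to the microscope.

Your cells, however, are already attached and in focus when the stimulus arrives, and you sample within seconds a response that lasts minutes. Those are ordinary conditions for live imaging.

Expect membrane lifetime to rise as the cells swell, perhaps easing back as they regulate their volume. Run it live as planned, fit two exponentials, and compare the longer component before and during swelling.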